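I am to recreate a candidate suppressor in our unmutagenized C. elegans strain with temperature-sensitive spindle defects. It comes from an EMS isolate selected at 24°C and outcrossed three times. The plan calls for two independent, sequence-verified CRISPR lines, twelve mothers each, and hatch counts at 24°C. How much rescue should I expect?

Off-target editing is the obvious worry, but independent lines should expose that. What bothers me is judging a new strain by a hurdle that only the screen's winner is known to clear. Real but smaller effects can vanish under such a threshold. Tumour-cell stains do this: tuned on brightly staining cells, they miss most dim ones, although the target protein is there.

My isolate is the bright cell, perhaps boosted by variants that survived outcrossing. So I could see almost no hatching even with the right candidate, and wrongly abandon it.

Half a degree cooler can reveal such a suppressor, though I can't count on that exact gap. I'll find where the parent starts yielding survivors, trying 24, 23.5 and 23°C first, then run parent, isolate and both lines at each step. I'll also revert the candidate in the isolate, and give up on it only if reversion does nothing and recreation fails throughout.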